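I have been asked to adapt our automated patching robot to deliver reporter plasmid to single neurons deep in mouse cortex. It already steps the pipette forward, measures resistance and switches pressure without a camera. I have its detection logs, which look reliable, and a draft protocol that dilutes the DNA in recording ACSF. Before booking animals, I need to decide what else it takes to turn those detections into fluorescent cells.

Ordinarily I would keep ACSF for an extracellular tip and tune the software, but the robot could then log perfect contacts while labelling nothing. Automation cannot rescue the wrong solution. I will load the DNA in internal instead: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, pH 7.3, 290 mOsm. I will program a stop at an 8–10% resistance increase and require spikes, evoked if necessary, before electroporation. With only one laboratory's evidence behind this, I want histology from two or three mice first.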